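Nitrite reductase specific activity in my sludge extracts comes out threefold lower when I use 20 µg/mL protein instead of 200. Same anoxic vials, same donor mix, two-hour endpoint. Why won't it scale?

My best bet is that the dilute enzyme loses activity during the two hours. Substrate depletion would penalise the concentrated vials instead. In order of likelihood:

1. Protein is adsorbing or denaturing at surfaces. Add 0.5 mg/mL BSA to the diluent and assay, and dilute just before use.
2. Trace oxygen hurts more when there is less extract to scavenge it. Use anoxic diluent and preincubate the vials with donor for 15 minutes before adding extract.
3. You are diluting an electron carrier or cofactor supplied by the extract. Try more mediator, or add back boiled extract or ultrafiltrate.
4. Nitrite loss is too close to the blank to measure. If it is below about 10%, use more protein or less nitrite, keeping it saturating.

To separate these, run 20, 50, 100 and 200 µg/mL with and without BSA, sampling at 0, 30, 60 and 120 minutes alongside matching no-extract blanks. Early flattening or rescue by BSA indicates instability, a lag suggests oxygen, and a steady but low rate suggests a diluted partner. If this is anammox sludge and you shake the vials, include a static set, since shaking can lower activity in ascorbate/phenazine assays of these extracts.

If nothing restores proportionality, use initial rates in the range where specific activity is constant, or compare all samples at one stated protein concentration. To save extract, shrink the reaction volume at 200 µg/mL.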